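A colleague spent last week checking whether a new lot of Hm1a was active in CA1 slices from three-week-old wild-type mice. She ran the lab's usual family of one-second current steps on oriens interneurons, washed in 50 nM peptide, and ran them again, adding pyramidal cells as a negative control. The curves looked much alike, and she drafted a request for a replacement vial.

The request is premature, because active Hm1a can leave step firing unchanged. Its effect shows more readily where a few millivolts separate a synaptic failure from a spike. She should stimulate the Schaffer collaterals at 1 Hz without blockers, find the strength at which each cell fires on about five of ten shocks, and leave the dial alone during wash-in. A group increase in spike probability beyond vehicle drift would show activity. She also needs vehicle as her negative control, since wild-type pyramidal cells should fire more reliably along with the interneurons, even under normal inhibition.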